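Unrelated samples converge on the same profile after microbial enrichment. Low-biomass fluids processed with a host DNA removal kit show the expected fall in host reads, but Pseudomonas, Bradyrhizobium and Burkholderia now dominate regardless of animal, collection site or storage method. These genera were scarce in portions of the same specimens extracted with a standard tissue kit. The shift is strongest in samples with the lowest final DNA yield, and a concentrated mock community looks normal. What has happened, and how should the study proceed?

This is almost certainly reagent contamination introduced by the depletion workflow. All three genera are familiar contaminants of kits and water, and a fixed background dominates when little sample DNA remains. Depletion may also be removing real signal, since the nuclease digests any exposed bacterial DNA. A concentrated mock can hide both problems.

Pause processing and run a small comparison. Take blanks, a mock diluted from about a million to a hundred cells, and a few split specimens through both methods, adding a second depletion kit lot and a library-only blank. Frozen storage in ethanol does not by itself rule out depletion, but recovery may vary by organism, so preserve the mock as you did the specimens. Measure bacterial load by 16S qPCR and sequence everything. The same genera in depletion blanks confirm contamination, calling for replacement reagents. Reduced recovery of mock members by specific qPCR shows bacterial loss, which, if substantial, calls for trying fresh specimens or no depletion.

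Resume enrichment only if it improves recovery at realistic loads. Otherwise, use the tissue kit with deeper sequencing, 16S profiling or targeted qPCR. Either way, randomize specimens across batches, record lots and include at least two full-process blanks per batch.

For existing data, treat the standard extractions as primary and analyze the enriched samples separately. The decontam package can flag contaminants, but cannot restore lost organisms. Avoid deleting Pseudomonas wholesale, since some may be real, and report samples resembling blanks as having no signal above background.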